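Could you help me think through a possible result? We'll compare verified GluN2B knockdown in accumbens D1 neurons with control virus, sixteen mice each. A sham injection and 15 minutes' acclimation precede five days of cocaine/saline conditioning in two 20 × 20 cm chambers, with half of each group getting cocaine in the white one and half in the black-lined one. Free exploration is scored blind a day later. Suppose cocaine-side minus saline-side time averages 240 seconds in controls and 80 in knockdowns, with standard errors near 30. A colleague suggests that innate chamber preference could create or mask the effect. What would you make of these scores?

Mice often do prefer a dark chamber to a white one, so the question is how that preference would enter your score. If it is worth 100 seconds, it adds 100 for mice given cocaine in the black chamber and subtracts 100 for those given cocaine in the white one. Because each group is split evenly, it cancels in the mean. That holds even if knockdown changes the strength of the innate preference, since the cancellation happens within each group.

A very strong bias could still compress the scores, if mice stayed in one chamber whatever they had learned. Your scatter argues against that. A standard error of 30 with sixteen mice implies a standard deviation near 120 seconds, which already includes any split between the two assignments. An overwhelming chamber preference would produce scores of many hundreds of seconds in opposite directions and much larger errors. Plotting the two assignments separately will show whatever modest bias exists.

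I would read these scores as reduced cocaine place preference after the knockdown. The difference is 160 seconds with a standard error of about 42, giving a rough 95% interval of 75 to 245 seconds. The knockdowns' 80 seconds is about a third of the control score and still appears to be above zero, so describe the preference as attenuated rather than abolished. Innate chamber preference does not explain the difference in this counterbalanced design.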